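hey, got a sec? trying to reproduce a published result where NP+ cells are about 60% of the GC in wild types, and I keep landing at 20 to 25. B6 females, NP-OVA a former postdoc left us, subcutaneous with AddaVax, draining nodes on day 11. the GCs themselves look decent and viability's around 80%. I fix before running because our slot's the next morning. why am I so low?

My first suspect is the inherited NP-OVA. If it's lightly conjugated or has deteriorated, you can get healthy GCs with more of the response going to the carrier. Find the NP ratio on the vial and compare it with the paper's. I'd buy a fresh lot at around 15 to 20 NP per OVA, freeze single-use aliquots and give 10 to 20 µg per site, mixed 1:1 with AddaVax, unless the paper specifies otherwise.

Next is detection. GC cells have little surface BCR, so a weak probe or harsh fixation easily pushes dim binders into the negative gate. Always stain before fixing, for 30 to 45 minutes on ice, then use 1 to 2% methanol-free formaldehyde for 15 minutes, wash and store in buffer, cold and dark. Don't leave them in fixative overnight. Titrate the probe and check its ratio too, as lightly conjugated NP-PE mainly catches high-affinity cells. A higher ratio or a NIP probe picks up more.

The third possibility is that the protocols aren't comparable. Carrier, adjuvant, route and day all shift this fraction, and 60% with NP-KLH or NP-CGG in alum, or with transferred B1-8 cells, needn't carry over. Match their gating as well, since naive cells in the GC gate dilute your percentage. I'd use live B220+ IgD-low CD38-low Fas+ cells.

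The quickest check is to add anti-lambda to your next stain, because the B6 NP response is mostly lambda. Plenty of lambda-positive GC cells that miss the probe points to detection, whereas lambda also sitting near 25% suggests that your number is real. To settle it, give three or four mice each the old or new antigen and split every sample, running half fresh and half fixed. An early harvest before an afternoon slot would cover that.

If all of those land at 20 to 25%, copy the paper's immunization exactly and ask the authors for their conjugation ratios. A consistent 25% is still perfectly usable for comparing groups.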